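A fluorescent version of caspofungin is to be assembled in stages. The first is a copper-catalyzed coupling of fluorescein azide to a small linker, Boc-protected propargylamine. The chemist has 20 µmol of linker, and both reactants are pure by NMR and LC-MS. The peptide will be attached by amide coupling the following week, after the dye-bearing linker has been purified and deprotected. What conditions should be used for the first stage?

A hasty answer would treat this as a difficult peptide labeling simply because the project involves caspofungin. That difficulty arises when a metal-binding peptide shares the flask with the catalyst. Even with its amines protected, it can give no product, probably because its clustered hydroxyl and amide groups hold the copper. A ligand such as 2,2′-bipyridine then belongs in the first attempt, although the evidence is limited and laboratories differ.

Here the peptide arrives after the copper step is over. The linker has no comparable binding site, so ordinary conditions without added ligand are appropriate.

1. Dissolve the 20 µmol of linker in 2.5 mL of degassed DMF, giving 8 mM. Add 40 µmol of fluorescein azide, and keep the mixture under argon and away from light.
2. Add copper(I) iodide and sodium ascorbate. Reasonable starting amounts are 4 µmol and 8 µmol, respectively.
3. Stir for two hours at room temperature and examine a sample by LC-MS. Warm to 60°C if conversion is slow.
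4. Confirm that the new peak absorbs at the dye's wavelength and has a neutral mass equal to those of the linker and azide added together. This checks that the ordinary conditions have worked in your hands.
5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
6. Remove the Boc group with concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then purify again.

If the coupling stalls, first suspect oxygen or deteriorated reagents. Try the azide with another simple alkyne, and if that also fails, replace the reagents and degas more thoroughly. Trapping by the peptide would become a concern only if the route were reversed, with the linker joined to caspofungin before the dye.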